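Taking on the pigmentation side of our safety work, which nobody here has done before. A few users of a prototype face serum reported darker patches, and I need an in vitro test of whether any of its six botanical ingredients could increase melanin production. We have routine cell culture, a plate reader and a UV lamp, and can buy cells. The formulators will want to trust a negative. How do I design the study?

Use primary human melanocytes from two or three moderately pigmented donors, and test each ingredient, the complete serum and its botanical-free base, with and without UV. Choose medium without phorbol ester or cholera toxin, which can mask stimulation.

Establish viability first, then test four concentrations from the highest non-toxic dose downwards, using the prototype's ingredient lots. Treat triplicate wells in 12-well plates for six days, redosing every two days. Wash, dissolve pellets in 1 M NaOH at 80°C for an hour, and read at 405 nm against synthetic melanin, normalising to parallel cell counts. Include extract-treated cells harvested immediately, since botanical colour can mimic melanin.

For the UV arm, measure the lamp's output and check that it emits UVA. Start around 1 J/cm² in buffer, with UV-only controls.

Monocultures lack keratinocyte αMSH, so an ingredient that amplifies it can look inactive even when controls work. Add an arm with the highest αMSH dose that does nothing alone, compared against that dose by itself. About 0.2 nM is a starting guess from mouse B16F10 cells and may not transfer, so titrate from 0.02 to 20 nM in your medium.

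For a trustworthy negative, require three independent runs, a clear response to 20 µM forskolin, and confidence intervals excluding a preset increase, say 20%, in every arm.

Even then, you have only tested direct effects on melanocytes. Patches often follow irritation or phototoxicity, so add a 3T3 neutral red phototoxicity test (OECD 432) and check for furocoumarins, especially in citrus ingredients. Before clearing the serum, have it tested topically on pigmented reconstructed epidermis, which includes keratinocyte signalling. Meanwhile, pause prototype use and have a dermatologist assess the affected users.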